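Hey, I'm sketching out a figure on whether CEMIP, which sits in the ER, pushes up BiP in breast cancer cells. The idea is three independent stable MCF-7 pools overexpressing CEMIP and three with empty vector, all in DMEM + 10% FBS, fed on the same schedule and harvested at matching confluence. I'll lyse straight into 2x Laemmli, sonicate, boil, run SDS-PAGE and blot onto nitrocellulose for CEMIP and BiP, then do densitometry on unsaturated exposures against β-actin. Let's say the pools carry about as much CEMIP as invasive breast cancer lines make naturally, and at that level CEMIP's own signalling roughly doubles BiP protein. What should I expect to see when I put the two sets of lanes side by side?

My first question is whether making an extra ER protein could raise BiP by itself, since empty vector imposes no comparable folding load. As a rough estimate, a cell holds ten million or more BiP molecules, while CEMIP at natural levels might number tens to hundreds of thousands. Even allowing for its size and turnover, that is probably a percent or so of ER traffic. Doubling BiP through burden alone would take a much heavier load or substantial misfolding, and neither seems likely in stable pools carrying normal CEMIP at levels breast cancer cells already sustain.

Glucose exhaustion also induces BiP, but one set of cultures would have to run nearly out between feeds. With matched feeding and confluence, I have little reason to expect that.

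Could the blot hide a doubling? Direct Laemmli lysis and sonication recover ER proteins well, and stable pools have had ample time for long-lived BiP to reach its new level. BiP and actin are both abundant, so heavy loading could compress the ratio, but modest loading and your unsaturated exposures should resolve a twofold change.

I expect a clear CEMIP band near 150 kDa in the three overexpressing pools, with little in the controls. BiP should appear near 78 kDa in all six lanes and be roughly twice as strong in the CEMIP lanes after normalising to an even actin band at 42 kDa, with some scatter between pools.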